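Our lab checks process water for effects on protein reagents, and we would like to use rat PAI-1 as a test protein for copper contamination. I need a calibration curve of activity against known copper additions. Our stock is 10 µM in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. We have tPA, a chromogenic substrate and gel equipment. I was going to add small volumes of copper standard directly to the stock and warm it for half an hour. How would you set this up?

The usual approach is to leave an unstable protein in its stabilising buffer throughout, but here the stabiliser can hide the effect you want to detect. Ammonium sulfate suppresses copper inactivation of PAI-1. Expect half-inactivation to need over 1 mM copper at 250 mM salt, against something like 150 µM at 100 mM. Small additions of standard barely dilute the salt, so your test could make contaminated water look harmless.

Those figures are rough and may differ for your rat protein, so build the calibration as follows.

1. Leave the stock cold in its present buffer until the moment of use.
2. Make standards in 17 mM MOPS without ammonium sulfate, to give zero and 5–1000 µM CuSO₄ in the reaction. Correct the acidification caused by copper, aiming for pH 7.4 at 37 °C.
3. Start each reaction with 40 µL of stock and 60 µL of standard. This brings the salt to 100 mM, the MOPS to 50 mM and the protein to 4 µM. Buffer water samples in the same way, allowing for their dilution and any salt they contain.
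4. For the pilot, include a second set maintained at 250 mM ammonium sulfate. This tells you whether masking occurs with rat PAI-1 and whether dilution relieves it.
5. Incubate at 37 °C for 30 minutes. The response develops over time, so standards and unknowns need identical timing.
6. Add equimolar tPA and measure the complex by non-reducing SDS-PAGE. If you prefer the substrate, use a slight excess of tPA and check whether copper affects the readout without PAI-1.
7. Divide background-corrected complex, or the amount of tPA inhibited, by the value for the incubated zero standard in the same buffer. Plot the result against log copper concentration.

Should both curves be flat, verify the final salt before raising the dose. Confirm the calibration after your longest cold hold, and check that its responsive range covers the contamination you care about, since trace copper may go undetected even in the lower salt.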